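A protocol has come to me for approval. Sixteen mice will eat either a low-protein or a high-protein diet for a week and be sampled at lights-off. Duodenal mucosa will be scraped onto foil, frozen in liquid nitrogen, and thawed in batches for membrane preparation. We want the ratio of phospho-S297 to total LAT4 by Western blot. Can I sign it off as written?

I keep returning to the interval between harvest and gel, when the molecule we want shares a paste with everything collected beside it. Freezing only pauses such a mixture. Given any opportunity, it resumes converting the original substance into something else. Crystallographers meet this when a compound sits for weeks in ethanol and water: its trifluoromethyl group can turn into an acid group, although the crystals look perfectly good.

In our paste the agents would probably be digestive proteases, smeared with mucus into cells that the scraping has burst. Intact LAT4 would be underestimated, and with both bands failing I couldn't trust their ratio in either direction. Staining wouldn't save the experiment, since the established phospho-S297 antibody doesn't work on cryosections.

I won't sign yet. Fast as it is, scraping can cost us blottable LAT4. Villus isolation gives workable protein, and phosphorylation changes are known to remain detectable despite the extra time, though any drift is unmeasured. I'll specify gentle removal of mucus, three vigorous 10-second washes in calcium- and magnesium-free PBS, 30 minutes of rotation in 2 mM EDTA, and inversion in fresh PBS to collect villi. Everything stays at 0–4°C, with protease and phosphatase inhibitors, and I want a full-length band from a pilot before the diets begin.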